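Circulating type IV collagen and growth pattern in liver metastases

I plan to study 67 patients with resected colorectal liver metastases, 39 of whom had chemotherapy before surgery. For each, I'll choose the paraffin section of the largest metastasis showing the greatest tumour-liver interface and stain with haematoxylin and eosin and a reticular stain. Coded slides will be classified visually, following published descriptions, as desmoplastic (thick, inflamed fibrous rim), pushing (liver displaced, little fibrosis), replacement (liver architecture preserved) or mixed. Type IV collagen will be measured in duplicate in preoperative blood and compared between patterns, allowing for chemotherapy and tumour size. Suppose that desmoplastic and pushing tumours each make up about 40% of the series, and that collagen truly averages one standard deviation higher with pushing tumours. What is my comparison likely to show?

You would have about 27 patients in each main group, so the standard error of their difference would be roughly 0.27 standard deviations. A true difference of one standard deviation gives about 95% power at the two-sided 5% level.

Could classification by eye blur the groups enough to lose that? A thick, inflamed fibrous rim looks quite different from displaced liver with little fibrosis, particularly with a reticular stain, and ambiguous tumours can be called mixed. Because the slides are coded, reading errors should be unrelated to collagen values, so they would shrink the difference rather than create one. Even if one tumour in ten were swapped between the groups, the gap would still be about 0.8 standard deviations, with roughly 80% power. Adjusting for chemotherapy and size should cost little precision unless they closely track growth pattern.

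Your comparison is therefore likely to show significantly higher preoperative type IV collagen with pushing than with desmoplastic metastases, by close to one standard deviation, with overlap between individual patients.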